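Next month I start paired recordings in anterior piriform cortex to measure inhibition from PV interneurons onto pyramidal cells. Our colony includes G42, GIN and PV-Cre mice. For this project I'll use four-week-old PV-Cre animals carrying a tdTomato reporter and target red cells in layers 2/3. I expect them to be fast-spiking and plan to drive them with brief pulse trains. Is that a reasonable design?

Target the red cells in layers 2/3 with your usual fast-spiking protocol. That expectation goes wrong with G42 in young anterior piriform cortex and the endopiriform area, where the sparse, mostly deep labeled cells have high resistance, wide spikes and strong adaptation. You are using PV-Cre in layers where its cells are known to be fast-spiking, whatever the G42 cells turn out to be.

1. Find a red cell and a nearby pyramidal cell, and note their layers and separation.
2. Run your normal current steps on the interneuron after break-in, then set a brief pulse that reliably evokes one spike.
3. Hold the pyramidal cell away from the chloride reversal potential so inhibitory currents are visible.
4. Deliver the trains, allowing recovery between sweeps and monitoring access resistance.
5. Measure connection probability, latency, amplitude and how amplitude changes through the train.
6. Confirm the label with routine PV staining in fixed tissue.

Your line and layers suit the question, so go ahead with the pairs as planned.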